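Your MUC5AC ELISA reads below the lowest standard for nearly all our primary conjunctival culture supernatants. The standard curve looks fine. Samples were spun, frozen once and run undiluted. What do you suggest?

Most likely your cultures secrete very little MUC5AC, since production can collapse within a week in conjunctival culture. Check by qPCR and blot for full-size protein on days 7 and 14 against fresh donor cells. Don't rely on staining, which can outlast production. If both have fallen steeply, the cultures need earlier sampling or better differentiation.

The spin may also have removed mucus, or it may still be stuck to the cells. Compare fresh unspun medium, the resuspended pellet, a surface wash and cell lysate.

On the same plate, spike a midrange standard into your medium and include tear extract as a native positive control. Recovery below about 80% suggests interference, so try 1:2 and 1:4 dilutions. Negative tears suggest poor recognition of native mucin, which calls for another antibody or a dot blot.

If both controls pass, collect early in culture for 48 hours in half the volume, or concentrate tenfold, checking recovery.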